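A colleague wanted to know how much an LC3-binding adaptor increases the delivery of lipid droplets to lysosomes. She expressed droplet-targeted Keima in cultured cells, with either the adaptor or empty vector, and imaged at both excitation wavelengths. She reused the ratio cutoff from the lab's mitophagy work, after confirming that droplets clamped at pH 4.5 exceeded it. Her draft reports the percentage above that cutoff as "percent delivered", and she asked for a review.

The draft measures only an acidified fraction. Forcing droplets into lysosomes can weaken acidification, so the cutoff may miss the most droplets in the adaptor cells. The clamp cannot reveal this, because it imposes the acidity those lysosomes may lack.

The essential addition is a measurement of sensitivity inside the loaded lysosomes. In each condition, image tagged LAMP1 and a neutral lipid stain in separate channels, and score enclosure in three dimensions without requiring LysoTracker. Reset the cutoff to the 99th percentile of background-corrected I560/I440 in neutralized cells. Find the fractions above it among enclosed droplets (s), free droplets (b) and all droplets (p). Report (p − b)/(s − b), or enclosure counts if s nears b.

Loaded lysosomes may also expel their contents. Measure surface LAMP1 without permeabilization, plus triglyceride in cells and serum-free medium after about six hours. With export, images understate total delivery.

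Replace empty vector with an expression-matched adaptor unable to bind LC3. These concerns come mainly from synthetic tethering in cell lines, and if s is high throughout, thresholding will do.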